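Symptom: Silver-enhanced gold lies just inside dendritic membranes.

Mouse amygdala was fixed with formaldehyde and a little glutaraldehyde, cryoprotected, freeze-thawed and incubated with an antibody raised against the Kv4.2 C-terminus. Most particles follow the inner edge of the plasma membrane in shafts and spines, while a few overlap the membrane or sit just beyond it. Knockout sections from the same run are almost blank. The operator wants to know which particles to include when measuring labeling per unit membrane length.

Count the particles along the inner edge as ordinary membrane labeling, and keep the current protocol.

The labeled side needs further investigation when it conflicts with the immunogen, or when a counting rule rests on an untested prediction. For example, K57/1 was raised against an extracellular Kv4.2 loop but labels the cytoplasmic side in aldehyde-fixed rodent amygdala, so counting only outer particles would discard its signal. The antibody here was raised against the C-terminus, which is intracellular. Prediction and observation agree, and the knockout shows that the label depends on Kv4.2. There is no discrepancy to pursue with replicas or peroxidase.

Proceed with routine quantification.

1. Sample fields systematically at a consistent, shallow depth below the tissue surface, since reagent penetration falls with depth. Code the images to conceal genotype.
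2. Choose profiles with a crisp, cross-sectioned plasma membrane, whether or not they carry gold. Identify shafts and spines by their morphology.
3. Set one distance limit before counting, such as 30 nm from the membrane to the particle center. Include the occasional overlapping or outer particle within that limit, because antibody length and silver growth displace grains slightly from the epitope. Apply a consistent rule where two profiles touch.
4. Record particles deeper in the cytoplasm separately, as they may represent an internal pool.
5. Trace the membrane of each profile, and divide its membrane-associated particle count by that length in micrometers.
6. Measure the knockout sections in the same way, and report their density as background for each compartment.
7. Summarize by animal, comparing only material with matched incubation and enhancement conditions.

Report the result as relative labeling density, since not every channel acquires a particle. Any accompanying diagram can show both the epitope and the gold on the cytoplasmic side.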